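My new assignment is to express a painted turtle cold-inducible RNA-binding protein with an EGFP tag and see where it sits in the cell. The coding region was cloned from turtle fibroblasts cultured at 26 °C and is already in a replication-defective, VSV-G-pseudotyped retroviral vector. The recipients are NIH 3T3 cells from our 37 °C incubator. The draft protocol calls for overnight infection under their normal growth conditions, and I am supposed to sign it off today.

I should approve the protocol and infect under normal growth conditions. A separate infection temperature is worth choosing when the recipients are reptile cells grown near 26 °C, where these vectors deliver poorly and a single night at 37 °C helps. Here, only the gene comes from a turtle. The cells receiving it are mouse cells already at 37 °C, so there is no mismatch to correct.

I will seed a six-well plate to reach about 40% confluence and handle the vector at biosafety level 2. Each infected well will receive 1 mL of filtered supernatant plus 1 mL of complete medium, with a final polybrene concentration of 6 µg/mL. After 16 hours I will feed with 2 mL of fresh medium, put the plate back on the same shelf, and image around day three.

Uninfected cells will show me the background, and an EGFP-only vector will show where the tag goes by itself. I also want a western blot confirming that the fusion is intact before I interpret its location.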